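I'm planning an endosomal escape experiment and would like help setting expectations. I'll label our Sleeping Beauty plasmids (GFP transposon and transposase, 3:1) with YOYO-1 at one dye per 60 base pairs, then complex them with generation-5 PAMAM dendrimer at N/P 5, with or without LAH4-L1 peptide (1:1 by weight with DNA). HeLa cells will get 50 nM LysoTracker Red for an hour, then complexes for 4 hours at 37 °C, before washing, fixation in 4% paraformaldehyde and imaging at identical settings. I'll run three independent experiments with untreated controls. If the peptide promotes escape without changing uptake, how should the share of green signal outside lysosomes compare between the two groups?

Let's imagine we got the wrong answer with clean untreated controls, and trace each colour backwards. In green, GFP would pass through the same filters as YOYO-1, and untreated cells couldn't reveal it. To matter, though, it would have to rival the labelled DNA within four hours, after uptake, escape, unpacking, nuclear entry, transcription, translation and chromophore maturation. Few cells will have made much by then, while each plasmid carries roughly a hundred dye molecules and each complex can hold several plasmids. GFP would be a serious concern the next day, but here it should be minor, and an early expressing cell would stand out by its smooth glow across nucleus and cytoplasm.

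In red, we need to remember that LysoTracker marks acidity. Its signal can fade during incubation and fixation, and buffering by the complexes could dim intact compartments while untreated cells still look fine. Trapped DNA would then be scored as outside. To erase our comparison, the loss would have to leave almost no usable red puncta in either group. LysoTracker Red generally survives aldehyde fixation well enough for prompt imaging, and both groups share the dendrimer dose and handling, so a raised baseline is likelier. Any extra dimming by the peptide would exaggerate the expected difference. We can check that puncta persist in both treated groups using the images already planned.

We also have green that is outside lysosomes without having escaped, on the cell surface or in early endosomes. With uptake unchanged, that should be a broadly shared background that reduces the contrast without reversing it.

So we expect a larger share of green outside LysoTracker-positive compartments with LAH4-L1, and more green and red overlap with dendrimer alone. We should image soon after fixation, without permeabilising, and read the difference as a relative measure, since the outside share will overstate the absolute percentage escaped.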